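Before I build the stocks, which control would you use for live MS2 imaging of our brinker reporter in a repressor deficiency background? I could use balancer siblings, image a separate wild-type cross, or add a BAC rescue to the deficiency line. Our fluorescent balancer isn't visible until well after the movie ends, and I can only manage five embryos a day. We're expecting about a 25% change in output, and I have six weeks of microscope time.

I'd use siblings and genotype them after imaging. Cross MCP-GFP mothers to fathers carrying the reporter and the deficiency, then age each imaged embryo in a humid chamber until the marker shows, using PCR for any that die. Ideally, put the deficiency over a fluorescently marked normal chromosome, since balancers can affect expression.

Aim for 20 to 25 usable movies per genotype, enough for a 25% change if embryo variation is around 25%. That's about three weeks, allowing for losses. Test embryo recovery beforehand.

A separate wild-type cross with the same mothers, imaged on the same days, is the fallback if recovery fails. Build the BAC rescue in parallel and use the remaining weeks on it if you see an effect, since it ties the change to your repressor.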